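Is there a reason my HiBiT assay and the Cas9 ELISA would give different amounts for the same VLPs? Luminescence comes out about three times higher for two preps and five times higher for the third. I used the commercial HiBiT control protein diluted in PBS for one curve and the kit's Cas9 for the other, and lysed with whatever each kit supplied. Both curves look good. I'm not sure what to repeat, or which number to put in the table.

Yes, the assays use different calibrators and lysis conditions, and a good curve doesn't prove either is accurate. My first suspect is the HiBiT standard in plain PBS.

- Dilute control protein sticks to plastic, which lowers the curve and inflates every sample. Remake it in low-binding tubes with 0.1% BSA, and use that diluent for the VLPs too.
- The ELISA buffer may not fully open VLPs. Try 0.5% Triton X-100, then dilute to a level the kit tolerates, matching the detergent in the standards.
- HiBiT counts tagged fragments and uncleaved Gag fusions that the ELISA may miss. A Cas9 Western or HiBiT blot will show these.

Repeat the HiBiT assay first, with PBS and BSA curves side by side and all three preps at three dilutions. Compare in molar units, since the control protein is much smaller than Cas9. An error in the standard would shift all preps equally, so if the third remains an outlier, check its processing and dilution linearity. If the gap persists, test ELISA lysis and recovery of spiked Cas9, then fall back on a quantitative Western against recombinant Cas9. If Cas9 loading is low, also read untagged VLPs at equal capsid input and subtract their signal, since MMLV/VSV-G particles can give some lytic HiBiT background of their own.

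For now, report both values labelled by method, without averaging. If you can list only one, use the ELISA value, marked as provisional, since your HiBiT calibration has a known weakness.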